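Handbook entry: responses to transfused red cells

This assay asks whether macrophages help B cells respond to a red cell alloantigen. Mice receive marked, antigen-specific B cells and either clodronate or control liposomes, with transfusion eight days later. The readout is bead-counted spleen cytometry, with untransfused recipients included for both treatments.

1. Report total splenic B cells separately. Clodronate can cause lasting, general loss, but findings differ between labs, so check every cohort.

2. If totals fall, compare 100 × transferred subset events ÷ total B cell events in each spleen, including plasmablasts. Raw counts can make general loss resemble failed priming of every subset.

3. Confirm that untransfused groups have similar transferred-cell frequencies, because the ratio assumes these cells follow the pool. If their counts match instead, use counts. If neither matches, divide responding counts by each treatment's mean untransfused count of transferred cells.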